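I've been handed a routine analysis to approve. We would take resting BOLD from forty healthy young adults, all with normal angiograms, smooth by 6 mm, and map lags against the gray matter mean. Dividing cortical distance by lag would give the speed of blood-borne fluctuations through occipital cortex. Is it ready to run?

A narrowed artery could distort the timing, but the angiograms put that aside. I'm less happy about dividing distance by a time that includes both getting there and responding. If the far end responds more slowly, the journey seems longer, and even a simultaneous start yields a plausible speed.

Healthy arterial arrival differs by only about half a second, while local vascular responses differ by seconds. We would probably underestimate speed, or assign one to a wave that doesn't exist.

So it isn't ready. These lags most likely reflect hemodynamic response timing more than transport. Nor could I isolate transport by seeing what global regression removes, since network signals carry similar delays. Other groups' results are mixed, so I'll request a check in a subset: a wide-field checkerboard, 6 seconds on and 24 off, with lags mapped against the activated region's mean. If that map correlates with the resting one across participants, a synchronous trigger can produce our pattern. Either way, lag alone can't separate arrival from response, so I'll drop the speed calculation and report lags in seconds.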